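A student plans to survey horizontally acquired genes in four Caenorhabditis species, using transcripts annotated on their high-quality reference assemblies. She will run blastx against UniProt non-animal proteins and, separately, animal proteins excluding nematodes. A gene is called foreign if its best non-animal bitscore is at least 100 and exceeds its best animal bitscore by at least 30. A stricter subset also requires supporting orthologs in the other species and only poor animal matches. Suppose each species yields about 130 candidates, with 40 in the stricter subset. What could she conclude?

My first thought is contamination, since these worms eat bacteria and a stray bacterial contig would pass her test easily. To overturn the result, though, it would have to supply most of about 130 genes in each of four high-quality assemblies. For the stricter subset, matching contaminants would have to recur across species and pass as orthologs. A few could slip through on small scaffolds, but I doubt they dominate. Checking for native neighbours and spliceosomal introns would identify the suspects.

I also wonder about ancestral genes that were lost, or diverged greatly, in other animals. These can mimic transfer, particularly near the 30-bit margin. Requiring only poor animal matches makes that explanation more demanding, because it needs loss or divergence across many sampled lineages, although individual genes still need trees.

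I think she can conclude that each species carries tens of well-supported candidates for horizontal acquisition, about 40 by her stricter criteria, within a more tentative set of about 130. That is under one percent of roughly 20,000 genes. Shared orthologs suggest acquisition before these species diverged, possibly much earlier, since other nematodes were excluded. The counts describe genes rather than transfer events, because one acquisition can expand by duplication.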